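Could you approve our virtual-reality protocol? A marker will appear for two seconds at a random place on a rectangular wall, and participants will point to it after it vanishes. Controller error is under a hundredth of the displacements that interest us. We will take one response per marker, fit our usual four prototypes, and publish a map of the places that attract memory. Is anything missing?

Reviewers will ask about tracking, but your controller error is too small to matter.

I would hold off because you are locking a structure and estimating only the details within it. If the structure is wrong, those details bend to accommodate it. In cell-lineage analysis, freezing a crude family tree and re-estimating its dates can greatly exaggerate growth, probably because the model cannot move misplaced cells and shifts divisions earlier instead.

Your locked structure is the set of four points. Should the wall have more attracting regions, the points will settle on compromises and your map will omit the rest. With flat images, prototype fits can both undercount and misplace attractors, whose strength is graded towards edges and vertices. I suspect the same in a headset, but it needs checking, and pinning your four to the corners would check nothing.

Run transmission chains before committing. Begin with about 500 random locations, show each response to a participant new to that chain, and repeat about 20 times or until the density is stable. Try smoothing at 0.025 of the wall's size, then narrower and wider. If four points suffice, four compact peaks should recur in both halves of the chains. Whatever number appears, publish it with the full density, the smoothing and the two-second viewing time.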